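Weak attractions, summed over a large area, can make an inert support into a binder. Beads carrying lead-recognising DNA catch several metals in dilute buffer, even with the wrong sequence, because the backbone and support provide sites of their own. Good recovery then exaggerates recognition.

Beads also catch molecular tweezers, compounds being tested for their ability to keep proteins apart. Working inhibitors seem useless, possibly because they are drawn out of solution. Either assay ends up describing the support as well as the sample.

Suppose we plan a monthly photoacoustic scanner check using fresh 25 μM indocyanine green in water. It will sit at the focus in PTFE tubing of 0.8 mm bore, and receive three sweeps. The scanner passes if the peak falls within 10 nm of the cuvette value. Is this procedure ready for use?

This too confines a dilute substance against ample surface, inviting uptake. The wall corresponds to the beads, and the dye to the metal or inhibitor. On PTFE this dye adsorbs and apparently aggregates, which happens to bring its bands closer in height and move its peak about 20 nm redward. A sound scanner would fail, so amend the procedure.

1. Add identical tubes of water and absorbance-matched copper and nickel sulfate.
2. Inspect cross-sections. A dye ring among sulfate discs indicates adsorption.
3. Measure whole tubes and subtract background.
4. Multiply each spectrum by copper's cuvette absorbance divided by its photoacoustic signal.
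5. Pass the scanner if nickel matches its cuvette spectrum. If only the dye disagrees, investigate the dye and tubing.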